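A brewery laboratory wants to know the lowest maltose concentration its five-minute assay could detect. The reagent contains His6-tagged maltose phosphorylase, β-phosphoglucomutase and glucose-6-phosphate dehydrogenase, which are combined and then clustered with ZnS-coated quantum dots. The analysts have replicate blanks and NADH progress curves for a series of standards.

The detection limit is roughly 3σ/s, where σ is the blanks' standard deviation and s is the calibration slope. That slope grows with early flux. Flux depends on assembly, probably because multimers bridge dots tightly on arrival, fixing their neighbors. Premixing can therefore cost sensitivity, and reversed addition costs more.

Before calibrating, add phosphorylase, mutase and dehydrogenase to the dots in that order, 10 minutes apart. For a further gain, try delivering one third of the dots before each enzyme. Laboratories report mixed outcomes, so check both against matched premixed and dot-free triplicates, then recalculate using the fastest.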